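A quick glance can convince you that simulated navigation neurons lack the doughnut-shaped activity pattern of real ones. But analyse random moments instead of the most active ones, and the ranking reverses, probably because high activity in simple simulations is mostly noise. A rule applied equally can still favour one side.

Exercise

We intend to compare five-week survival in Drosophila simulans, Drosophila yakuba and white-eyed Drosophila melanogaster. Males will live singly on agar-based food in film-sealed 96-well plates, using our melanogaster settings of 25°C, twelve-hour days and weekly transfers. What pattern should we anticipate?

Solution

Three species face settings adopted for one, and whichever lies furthest from its comfortable range will underperform. The transfer interval, like the rule for choosing moments, could decide the order. The two newcomers may look short-lived through poor tolerance of the housing.

Some melanogaster strains die early on weekly changes, apparently from condensed water rather than drying food. Changes every 2–3 days help them, while larger wells do not and may harm older flies. For other species this is only a suspicion. Pilot both intervals in each species for all five weeks, alongside vials, noting wet corpses. If housing is responsible, death rates should climb as plates age and drop after replacement. Then use the most sensitive species' interval for all three.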